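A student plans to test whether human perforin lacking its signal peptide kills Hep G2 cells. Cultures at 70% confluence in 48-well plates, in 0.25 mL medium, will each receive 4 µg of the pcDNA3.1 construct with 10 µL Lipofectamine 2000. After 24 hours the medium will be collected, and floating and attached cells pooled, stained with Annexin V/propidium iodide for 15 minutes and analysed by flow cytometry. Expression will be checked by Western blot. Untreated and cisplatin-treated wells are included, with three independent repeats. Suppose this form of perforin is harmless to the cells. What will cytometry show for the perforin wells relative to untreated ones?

Let's start with what separates a perforin well from an untreated one. It receives the perforin sequence, but also plasmid DNA, cationic lipid and the burden of making an extra protein. We have supposed that the perforin is harmless, so we need to size up the others.

Could overexpression alone trigger apoptosis? It can, particularly if a protein aggregates, but cells usually tolerate a day of expressing a harmless one. With a sensible transfection we would expect only a modest rise in death.

Now let's check whether this transfection is sensible. A 48-well plate offers roughly 1 cm² per well and normally takes about 0.2–0.4 µg of DNA with 0.5–1 µL of Lipofectamine 2000. Our 4 µg and 10 µL are the amounts for a six-well plate, with about ten times the area and medium. We would have 16 µg/mL DNA and 4% reagent by volume, left on for 24 hours. A two- or threefold excess often causes visible toxicity, so a tenfold excess should damage membranes and kill many cells, whatever the plasmid encodes. Because we pool floating and attached cells, those casualties will be counted.

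Would our controls expose this? Untreated cells never meet the complexes, cisplatin only shows that we can detect death, and the Western blot only shows that the protein was made. All three repeats would reproduce the same artefact.

So we should expect the perforin wells to show substantially more Annexin V-positive cells than untreated wells, many also positive for propidium iodide, even though the protein is harmless. To get an interpretable answer, we should cut both DNA and lipid about tenfold, titrate for good viability, and include empty vector and an irrelevant protein at the same doses. Only death above those matched transfections could be attributed to perforin.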